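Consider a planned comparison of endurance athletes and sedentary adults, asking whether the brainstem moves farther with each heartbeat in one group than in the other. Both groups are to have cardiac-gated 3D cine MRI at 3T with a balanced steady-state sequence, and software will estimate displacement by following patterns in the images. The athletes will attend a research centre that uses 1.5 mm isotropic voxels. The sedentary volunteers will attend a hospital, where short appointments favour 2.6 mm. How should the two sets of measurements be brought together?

Displacement data of this kind arise indirectly. The brain moves by less than a voxel, image intensities change slightly between frames, and phase-based optical flow converts the shifting patterns into millimetres. Voxel size can therefore change the answer.

One might expect the hospital's large voxels to average the motion down. With 3D quantitative amplified MRI (q-aMRI), the opposite happens. Motion fields are visually consistent from 1.2 to 1.8 mm isotropic, but coarser voxels, up to 3.0 mm, give larger displacements. The sedentary group could appear to pulsate more strongly simply because of its protocol.

Padding the volumes to a common matrix and smoothing over the same physical distance does not remove the increase. Its size is not established, so there is no correction factor to apply.

The comparison must be protected at acquisition. Book hospital appointments long enough for 1.5 mm isotropic scans, use identical processing settings for both groups, and report the results as apparent displacement. Leave any 2.6 mm scans out of the group comparison.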